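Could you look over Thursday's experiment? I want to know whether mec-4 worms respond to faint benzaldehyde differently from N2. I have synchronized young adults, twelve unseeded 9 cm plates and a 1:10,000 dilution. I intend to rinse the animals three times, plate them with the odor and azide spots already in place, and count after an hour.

Change the timing. Rinsed mec-4 worms clump for about 15 minutes, so N2 would get a head start while the odor fades. Ignoring worms at the origin cannot restore that lost exposure.

Plate both strains without odorant or azide, wait 15 minutes, and confirm that they have separated. Spot benzaldehyde and solvent on opposite sides, then add azide to both 5 minutes later. After a fixed period exceeding 2 hours, count only trapped worms and calculate (odor − control) / (odor + control). The bias is inferred, so run both schedules if you want its size.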